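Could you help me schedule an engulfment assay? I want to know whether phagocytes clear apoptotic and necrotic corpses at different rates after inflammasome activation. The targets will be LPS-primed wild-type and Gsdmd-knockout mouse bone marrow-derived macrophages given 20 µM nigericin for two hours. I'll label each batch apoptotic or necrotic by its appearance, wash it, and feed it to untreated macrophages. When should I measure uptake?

Settle the corpse labels first, because every uptake comparison rests on them. Nigericin can give these knockouts a necrotic appearance while their apoptotic caspases are active. ATP yields shrunken cells and apoptotic bodies. A positive caspase-3/7 reporter won't validate a label, as pyroptotic corpses are positive too.

This varies from lab to lab, so run a pilot. Prime both genotypes for three hours with 100 ng/mL LPS, adding reporter and 0.1 µg/mL propidium iodide after the first hour. Then film for several hours with nigericin, 5 mM ATP, ATP plus an NLRP3 inhibitor, or LPS alone. Reporter signal well ahead of dye entry supports an apoptotic label.

Keep nigericin if it gives knockouts that order of signals along with shrinkage. Choose ATP if reporter-positive knockouts shrink with it but swell with nigericin, provided the inhibitor stops lasting fragmentation. Failing both, don't label by appearance.

Prepare the actual targets with the trigger you validated, and harvest before the knockouts turn leaky. Wash them, then sample uptake at 30, 60 and 120 minutes.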